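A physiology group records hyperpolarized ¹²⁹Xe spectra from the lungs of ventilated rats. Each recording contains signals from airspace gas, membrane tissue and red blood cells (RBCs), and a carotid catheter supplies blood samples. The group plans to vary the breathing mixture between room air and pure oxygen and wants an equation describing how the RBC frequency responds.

Calibrate against arterial oxygen pressure (PaO₂) measured in the rats themselves, including levels at which hemoglobin is saturated. The reason follows from how the shifts arise.

Each reported shift is a peak position minus the gas position. If the gas line moves by g, then:

RBC shift = R − g

Membrane shift = M − g

Subtraction gives R − M, which is free of g. Report this separation with both shifts, since a reference effect moves the peaks together.

If R depended only on saturation, the separation would plateau once blood was saturated. In human blood, R rises with saturation. In pigs, however, it falls with oxygenation and appears to lose about 2 ppm more between 40% and 100% oxygen, while M holds to about 0.1 ppm. Saturation is nearly constant there, so the predictor must be something that still varies, namely PaO₂.

A local linear approximation gives shift ≈ s − k × (PaO₂ − P₀). For healthy pigs at 3 T and 180–390 mmHg, this becomes 208.8 − 0.01 × (PaO₂ − 180) ppm, accompanied by roughly 10 Hz of RBC broadening and a 20% higher RBC-to-membrane ratio. Those figures are tentative. Rats reportedly share the direction but need their own coefficients, obtained as follows.

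1. Isolate oxygen's contribution by fixing inflation, randomizing levels and withholding gadolinium. Wait about 20 minutes per level and sample PaO₂ immediately before scanning.
2. Extract positions by time-domain fitting, with Lorentzian gas and RBC components and a Voigt membrane component. Initialize from your averaged rat spectrum, because human bounds may miss the peak.
3. Regress shift on PaO₂, using intermediate levels to reveal curvature. If the slope weakens as 1/PaO₂, integration gives a − b × ln(PaO₂).
4. When predicting PaO₂ from spectra, retain linewidth and shift × linewidth only if they help in held-out rats.

Compare matching lobes, since spectra vary regionally. This calibration does not validate regional oxygen maps or use in diseased lungs.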